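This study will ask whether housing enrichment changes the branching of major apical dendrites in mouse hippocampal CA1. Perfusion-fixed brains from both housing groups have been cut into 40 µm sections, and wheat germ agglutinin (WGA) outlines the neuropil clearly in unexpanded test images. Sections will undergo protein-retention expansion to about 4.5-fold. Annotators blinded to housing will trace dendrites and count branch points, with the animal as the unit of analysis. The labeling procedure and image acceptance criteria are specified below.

Because lysine-poor WGA anchors weakly with Acryloyl-X, neither unexpanded brightness nor antibody retention will guide acceptance. Sections will receive biotinylated WGA and then acrylamide-modified streptavidin, which preserves the pattern by copolymerizing. Anchoring, gelation, digestion and protease washout will follow, with a biotin-coupled fluorophore applied before final washing and expansion.

Published experience is inconsistent, so we will first check this procedure against directly labeled and no-WGA sections. The expanded pilot will determine exposures. Stacks will be accepted only where major dendrites stand above the no-WGA background throughout the traced depth.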